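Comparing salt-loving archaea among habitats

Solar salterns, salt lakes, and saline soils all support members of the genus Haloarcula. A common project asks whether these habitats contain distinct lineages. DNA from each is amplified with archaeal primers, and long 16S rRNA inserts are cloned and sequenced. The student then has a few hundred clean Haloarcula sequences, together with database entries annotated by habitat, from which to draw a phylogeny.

The deepest division in such a phylogeny may run through individual cells. Haloarcula genomes commonly carry 16S copies differing by several percent, and unequal recovery of these copies can imitate habitat preference. Chimera screening will not help, since the copies are real genes.

Use complete genomes to identify alignment positions that consistently distinguish copies within strains. Environmental clones cannot establish this alone. Assign each clone and each database entry to a copy type, omit uncertain ones, and count the types per habitat. Then realign and analyze each well-represented type by itself, with a related archaeal outgroup.

Estimate likelihood, parsimony, and Bayesian trees. For each pair of fully resolved trees with n tips, calculate the relative Robinson–Foulds distance by dividing the number of splits found in only one tree by 2(n − 3). Disagreement can remain extensive after sorting, and its size must be checked for your own data. Claim habitat association only for clades shared by all three trees, remembering that the methods may still share a bias.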